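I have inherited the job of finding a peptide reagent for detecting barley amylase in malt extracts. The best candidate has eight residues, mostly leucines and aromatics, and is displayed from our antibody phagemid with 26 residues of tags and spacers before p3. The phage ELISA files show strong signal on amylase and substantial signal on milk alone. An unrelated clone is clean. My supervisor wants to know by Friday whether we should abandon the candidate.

Phage ELISA reports on the whole fusion, and a greasy peptide joined to a long tagged linker can stick to blocked wells despite being selective itself. The unrelated clone cannot exclude that. I will use inverse PCR to leave just three alanines between peptide and p3. Then I will run old and new constructs, plus their peptide-free counterparts, at equal virion dilutions on amylase and milk. Losing the milk signal while retaining amylase binding would save the candidate. Persistent background would point toward plastic or blocker binding. Precedent is slim, so I won't promise a rescue.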